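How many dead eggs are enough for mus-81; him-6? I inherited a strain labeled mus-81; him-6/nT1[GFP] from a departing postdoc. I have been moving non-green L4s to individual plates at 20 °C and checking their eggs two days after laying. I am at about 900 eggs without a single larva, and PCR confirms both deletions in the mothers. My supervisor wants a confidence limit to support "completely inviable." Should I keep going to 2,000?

Spend that time on a new cross. A confidence limit describes sampling error, whereas every one of your mothers had an nT1 parent. That history can matter even after the balancer is gone. The same genotype obtained through hT2 should hatch around a sixth of its eggs.

Make mus-81/hT2[GFP]; him-6 from mutations outcrossed at least four times, and freeze it promptly, as him-6 lines accumulate mutations. Take non-green L4 daughters of green mothers and measure the fraction of their eggs that hatch. Compare it with the product of your single-mutant fractions, typically a little over a third.

Also see whether the homozygotes can sustain a line for several generations, and genotype the survivors. A continuing line contradicts "completely inviable." Then try a second allele to guard against a suppressor. Nobody knows why the routes differ, and genetic background has not been ruled out, so report both and favor whichever those checks support.

For now, write: "No eggs hatched from homozygotes derived from the nT1 stock, and the balancer may contribute to this result."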